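A marker is known to be specific only where someone has checked. CD66b beads are used to isolate granulocytes, yet in septic blood they can also retain weakly positive monocytic cells, whose transcripts are then assigned to the wrong cell type.

Likewise, Jun-D serves as a sign of nuclear contamination, yet some human cells keep it in their mitochondria too. Users who trust it keep spinning clean mitochondrial preparations, losing material while the band stays.

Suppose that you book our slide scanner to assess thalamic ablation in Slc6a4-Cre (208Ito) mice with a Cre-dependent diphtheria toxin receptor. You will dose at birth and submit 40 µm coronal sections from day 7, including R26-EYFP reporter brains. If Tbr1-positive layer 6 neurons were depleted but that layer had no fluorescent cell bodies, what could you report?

Your specificity check, like those above, leaves a relevant setting unexamined, here the newborn cortex. Layer 6 is the extra population, faintly labelled at birth and inexplicably dark by day 7. Expect to lose about half of its Tbr1-positive neurons. Reporting this as thalamic dependence would overlook the likelier explanation, direct killing, although lost connections may contribute.

Please do not treat endpoint fluorescence as a full record of recombination. Bring us reporter brains from the day of dosing, and list even dim populations as possible targets. Include a daily series stained for dying cells and microglia, since the peak on days 5–6 has nearly cleared by day 7. Use layers 2/3 and 5 as specificity controls.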